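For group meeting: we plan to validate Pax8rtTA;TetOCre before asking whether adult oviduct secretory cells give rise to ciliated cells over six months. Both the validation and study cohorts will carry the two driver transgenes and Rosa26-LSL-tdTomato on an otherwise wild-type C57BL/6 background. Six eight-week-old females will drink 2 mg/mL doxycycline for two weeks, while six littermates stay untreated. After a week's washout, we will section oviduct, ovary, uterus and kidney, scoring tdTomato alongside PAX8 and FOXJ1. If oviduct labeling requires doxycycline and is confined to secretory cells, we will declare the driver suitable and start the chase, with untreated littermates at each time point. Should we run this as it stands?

The chase requires that a labeled ciliated cell found at six months descend from a cell that was secretory during the pulse. The most direct threat is labeling of ciliated cells at the outset. Scoring tdTomato against both PAX8 and FOXJ1 tests this, and because FOXJ1 appears early in ciliogenesis, it should also reveal cells already changing fate.

Recombination without doxycycline comes next. TetOCre can leak, and the tdTomato reporter is sensitive enough to record rare events permanently. A three-week validation could miss slow accumulation, but untreated littermates at every chase point measure that background at the relevant ages. Lingering doxycycline might extend the pulse slightly, yet it would still induce Cre only in cells expressing the Pax8 driver, and a few extra days matter little over six months.

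Activity elsewhere is expected, particularly in kidney tubules and uterine epithelium. This could compromise a study using floxed tumor suppressors or an oncogene, because disease in another organ might alter or shorten the experiment. These mice activate only a fluorescent reporter, so that concern is small. Labeled uterine cells could complicate interpretation right at the uterotubal junction, but are an unlikely source of ciliated cells in the distant ampulla and infundibulum.

Finally, the validation should transfer to the study, since both cohorts share the same transgenes, reporter and background. The dose is conventional, the mice are sexually mature, and six per group is reasonable for detecting substantial leak or mislabeling. Incomplete labeling would reduce the number of cells traced without creating false conversions.

Yes, the plan should run as it stands. If labeling meets the stated criteria, the driver is very likely suitable for the chase.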